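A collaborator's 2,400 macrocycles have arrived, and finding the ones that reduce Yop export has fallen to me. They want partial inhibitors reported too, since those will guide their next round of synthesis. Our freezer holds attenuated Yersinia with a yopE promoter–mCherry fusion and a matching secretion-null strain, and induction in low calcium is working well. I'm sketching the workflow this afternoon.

Ordinarily I'd screen on mCherry and check secretion afterwards, but that could discard the partial inhibitors. The feedback that lowers yop transcription apparently needs about a 70% block, so a 30–50% reduction may give no signal for any cutoff to catch.

Instead, I'll assay every macrocycle's supernatant for YopM–β-lactamase with nitrocefin, against vehicle and null controls, adjusting for cell density. Consistent decreases earn a gel whatever mCherry does. Since the threshold is only tentative, I'll first check both readouts against gels with a known partial inhibitor.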